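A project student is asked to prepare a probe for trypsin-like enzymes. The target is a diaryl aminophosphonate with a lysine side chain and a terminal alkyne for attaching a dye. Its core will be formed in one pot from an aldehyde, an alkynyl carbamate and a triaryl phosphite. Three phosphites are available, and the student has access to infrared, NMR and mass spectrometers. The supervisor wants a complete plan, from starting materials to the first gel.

**Question 1. In what form should the side-chain nitrogen enter the reaction, and why?**

It should enter as an azide, which matters more than any other decision. Mono-Boc aminopentanal cyclises. A second Boc appears to solve that, yet the condensation yields 5% or less, possibly through Lewis acid removal of one group. Phthalimide requires hydrazine, which can attack the phosphonate esters. With 5-azidopentanal, expect approximately 60–70%.

**Question 2. How is the probe made?**

First, heat 5-bromopentan-1-ol and sodium azide in water for 18 hours at 80 °C. Extract with ether and wash thoroughly, because inorganic azide forms dangerous products with dichloromethane, acid or copper. Small organic azides are themselves potentially explosive, so use small quantities behind a shield and do not distil.

Second, oxidise with Dess-Martin periodinane in dichloromethane for 4 hours, letting the mixture warm from 0 °C to room temperature.

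Third, combine the aldehyde with pent-4-yn-1-yl carbamate and the phosphite for 16 hours at room temperature. Triphenyl phosphite takes catalytic copper(II) triflate in dichloromethane, without reductants that might promote azide-alkyne cycloaddition. The 4-acetamidophenyl phosphite takes boron trifluoride etherate in acetonitrile. Conditions for the 4-chlorophenyl phosphite are unestablished with this aldehyde and need screening.

Fourth, reduce with polymer-supported triphenylphosphine in THF for about 72 hours at room temperature. Supply water to convert the iminophosphorane into the amine, and filter off the resin.

**Question 3. What must be checked before relying on the route and its product?**

The expected yield comes from few examples and excludes the reduction, so pilot that too. Set the scale by dividing the moles wanted by the product of the fractional step yields. Look for disappearance of the infrared azide band, and establish by NMR and mass spectrometry that the alkyne and both aryl esters are intact. Before profiling, run progress curves and jump dilution on representative proteases, and include inhibitor-pretreated controls. A gel band alone cannot establish irreversible binding.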